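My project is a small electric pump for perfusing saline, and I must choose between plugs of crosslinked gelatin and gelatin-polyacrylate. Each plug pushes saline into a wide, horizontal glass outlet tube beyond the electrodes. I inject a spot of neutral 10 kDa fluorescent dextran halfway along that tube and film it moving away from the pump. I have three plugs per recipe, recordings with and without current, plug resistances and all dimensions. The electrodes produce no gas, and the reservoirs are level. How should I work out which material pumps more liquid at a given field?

Your spot moves because the field drives counterions and water through the plug, and the displaced saline then flows down the outlet. Its average speed therefore reports the pump's volume output, and the ordinary flow calculation will answer your question.

A dextran can misrepresent flow when it travels inside the gel. There, increasing its size may slow it in gelatin and speed it up in an anionic blend, making the comparison depend on which dextran was chosen. Yours is injected downstream and never enters either plug. It experiences the same open tube with both materials, so one tracer size is enough.

Proceed as follows.

1. Locate the intensity-weighted center of the whole spot in each frame. Avoid the leading tip, because liquid on the tube's axis moves faster than the average. Use frames in which the dye has spread across the bore.
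2. Fit velocities over equal periods with and without current, and subtract to remove background drift.
3. Convert to volume flow with Q = (v_on − v_off) × A_tube, where A_tube is the area of the bore.
4. Find the field in each plug from E = IR/L, using the current and that plug's own resistance and length. Polyacrylate tends to lower resistance, so matching the current does not match the field.
5. Calculate Q/(A_plug × E), which gives flow per unit plug area per unit field.
6. Average the three plugs of each recipe and report the ratio with its uncertainty.

Pick the material with the higher value, provided the gap exceeds the scatter. Findings on transport in these gels are few and vary from lab to lab, so verify your choice over a full perfusion period at the working back pressure. Watch its resistance as well, since an upward creep may indicate that polyacrylate is leaching out.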